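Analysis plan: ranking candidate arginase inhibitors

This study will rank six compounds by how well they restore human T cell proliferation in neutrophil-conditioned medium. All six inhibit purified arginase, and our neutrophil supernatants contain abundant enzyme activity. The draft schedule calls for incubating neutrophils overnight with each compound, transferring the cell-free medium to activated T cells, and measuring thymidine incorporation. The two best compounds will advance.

The conditioning period must be established before any ranking, because overnight medium will probably offer no suppression to reverse. Neutrophils release a small stimulatory factor within minutes, while arginase needs roughly 48 to 72 hours of conditioning to outweigh it. An inactive compound could therefore appear to give complete rescue. Enzyme activity cannot qualify a batch, since it reflects capacity under optimized conditions.

1. We will condition medium containing 150 µM arginine and dialyzed serum for 30 minutes and 24, 48 and 72 hours, at 0.25, 1.25 and 5 million neutrophils/ml.
2. Each condition will be prepared with and without 1 mM nor-NOHA from the outset. Inhibitor-only and arginine-free controls will run alongside.
3. Arginine will be measured at harvest and after T cell culture. No fixed cutoff will apply, and interpretation will allow for consumption by dividing T cells.
4. T cells will be activated for 48 hours and pulsed with labeled thymidine for 16 hours. Relative proliferation will equal sample counts divided by the same donor's activated medium control counts. Dye dilution will confirm increases.
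5. We will select a condition whose uninhibited ratio falls well below one, probably 72 hours at 1.25 million cells/ml or more. Adding 500 to 1,000 µM arginine must reverse the suppression.
6. Candidates will be present throughout conditioning at matched concentrations, each with a compound-only control. They will be ranked by their ratio minus the uninhibited ratio, with the nor-NOHA arm indicating the stimulation available. Ratios will not be capped at one, because effective inhibition exposes the stimulant and should overshoot control.

The expected timing rests on limited evidence, so our own time course will govern the choice. The unidentified factor might replace a nutrient absent from dialyzed serum, and we will repeat key conditions in complete serum. The ranking will not establish efficacy in tumors or direct coculture.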